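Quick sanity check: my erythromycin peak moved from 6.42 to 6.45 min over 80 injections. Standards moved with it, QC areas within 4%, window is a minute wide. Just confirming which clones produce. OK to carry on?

Yes, carry on. A 0.03 min shift over 80 injections is about 0.5%, which is normal drift and well inside your window. The standards moved with the samples, so the peak assignment holds, and QC areas within 4% are more than good enough to identify producers. Keep the same method and your usual standard and QC injections.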